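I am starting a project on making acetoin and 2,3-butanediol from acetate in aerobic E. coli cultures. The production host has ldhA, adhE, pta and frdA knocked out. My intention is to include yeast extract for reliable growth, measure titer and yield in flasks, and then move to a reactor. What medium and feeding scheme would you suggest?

Leave out the yeast extract. This host grows well on it, but also makes nearly all its diols from it. Your apparent acetate yield would be inflated, and correcting it would leave next to nothing.

Use defined medium with 5 g/L acetate and 0.88 g/L aspartate, equivalent to 1.15 g/L of the monosodium salt monohydrate. Run matched flasks without acetate and subtract their summed diols, since background still approaches a third of the titer. Expect roughly 0.25 g/L net.

Include these vitamins, in mg/L: thiamine hydrochloride 4.5, nicotinic acid 7.5, calcium pantothenate 6.8, pyridoxine hydrochloride 1.75, riboflavin 0.53, biotin 0.075 and folic acid 0.05. They matter little in flasks, but reactor yield is said to halve without them.

Avoid a substrate-limited chemostat, where production mostly vanishes. Repeated aspartate raises titer somewhat without improving yield on total substrate, so give it only at the start. When you scale up, hold the reactor at pH 7 and pulse acetate alone back to 4 g/L, aiming for about 1 g/L diols.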